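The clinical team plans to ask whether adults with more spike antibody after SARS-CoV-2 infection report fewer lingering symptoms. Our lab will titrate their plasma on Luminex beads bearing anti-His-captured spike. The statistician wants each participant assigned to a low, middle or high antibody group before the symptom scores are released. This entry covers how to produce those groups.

1. Base the groups on area under the titration curve. Area agrees well with an independent quantitative assay, whereas the customary EC50 agrees weakly or not at all, probably because it ignores plateau heights that can span orders of magnitude. Grouping by EC50 would misplace participants and could hide a real link with symptoms.
2. Run eight fourfold dilutions from 1/25, with antigen-free beads in every well. Subtract their signal to remove nonspecific binding.
3. Titrate a positive pool on each plate, so that drift can be spotted before it is mistaken for a difference between people.
4. Plot corrected signal against log dilution, without rescaling. Average each pair of neighbouring signals, multiply by their log spacing, and add the results. Use the same range for everyone so that areas are comparable.
5. Treat the areas as an ordering, since double the signal need not mean double the antibody. Sort participants by area, cut the list into thirds, and send those groups to the statistician.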